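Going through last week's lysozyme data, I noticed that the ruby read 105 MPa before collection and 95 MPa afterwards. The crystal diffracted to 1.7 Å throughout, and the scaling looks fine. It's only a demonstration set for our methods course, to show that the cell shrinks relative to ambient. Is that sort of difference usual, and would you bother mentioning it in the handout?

Yes, that is usual, and the data are fine for your demonstration. A 10 MPa difference is only about 0.004 nm in the ruby line, comparable to ordinary measurement uncertainty. Half a degree of temperature drift or slight gasket relaxation would also account for it.

I would give it one line in the handout: "The pressure was approximately 100 MPa (ruby readings of 105 before and 95 after collection)." That shows students the good habit of measuring twice. Put the ambient and pressurized unit cell volumes beside it, with the percentage change, since the shrinkage is easier to see there than in the individual axes.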